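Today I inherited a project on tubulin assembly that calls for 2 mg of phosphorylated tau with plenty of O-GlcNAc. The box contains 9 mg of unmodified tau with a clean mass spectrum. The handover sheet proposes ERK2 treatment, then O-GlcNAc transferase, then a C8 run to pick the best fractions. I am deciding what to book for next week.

The column comes after the kinase on this sheet, and that is where C8 stops enriching glycosylated tau. Mixed phosphoforms probably obscure the sugar's slight effect on retention. The roughly 1.4-fold lift in glycosylation from prior phosphorylation would cost me my means of selecting good fractions.

I will therefore glycosylate first, run C8 and keep the fractions that are heaviest by MALDI-TOF. I will desalt the lighter ones and send them through the transferase and column again. ERK2 can wait for the combined enriched pool, because the sugar barely changes its total phosphate addition.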